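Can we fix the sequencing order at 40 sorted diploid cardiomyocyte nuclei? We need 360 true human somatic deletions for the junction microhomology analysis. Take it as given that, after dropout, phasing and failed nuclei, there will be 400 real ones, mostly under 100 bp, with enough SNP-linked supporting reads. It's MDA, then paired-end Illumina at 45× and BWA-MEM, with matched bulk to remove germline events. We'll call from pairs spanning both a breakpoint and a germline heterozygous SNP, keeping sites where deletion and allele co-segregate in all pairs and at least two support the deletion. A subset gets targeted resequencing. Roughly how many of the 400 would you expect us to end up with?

Keeping 360 of 400 allows only a 10% loss, and since dropout, phasing and read support are already counted, what matters is the requirement that every pair agree. MDA creates chimeras that can mimic deletions, but these usually coexist with intact copies of the same haplotype, so that rule should reject most. Matched bulk handles germline events. Miscalled SNP bases could veto real sites, but should be rare at good base quality.

BWA-MEM introduces a more frequent source of disagreement. When a read ends only a few bases beyond a deletion, mismatching or clipping those bases scores better than opening a gap. If it ends within junction microhomology, it can match the reference perfectly. A read from the deleted chromosome then appears to carry the linked allele without the deletion, and one such pair discards the site.

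Suppose five to ten positions in a 150-base read behave this way, making about 5% of breakpoint reads misleading. A real deletion survives about 77% of the time with five linked pairs, 60% with ten and 36% with twenty. Deeper coverage makes matters worse, and longer microhomology widens the ambiguous window, biasing the very distribution you want to measure. Resequencing accepted calls would not reveal these losses.

As written, I would expect roughly 240, plausibly 150 to 300, so do not fix the order yet. Change the caller to compare each read against both reference and deletion sequences, applying unanimity only to pairs that clearly distinguish them. Then measure retention in the first few nuclei, using bulk-confirmed heterozygous germline deletions of similar size, microhomology and linked coverage. If retention is comfortably above 90%, complete the order at 40. Otherwise, order at least 36 divided by the retained fraction, which means 45 nuclei at 80%.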